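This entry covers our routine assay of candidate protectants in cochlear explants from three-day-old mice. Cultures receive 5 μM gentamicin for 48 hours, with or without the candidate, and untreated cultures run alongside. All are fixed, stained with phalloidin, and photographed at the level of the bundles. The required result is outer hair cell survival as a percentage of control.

1. Confirm the drug and exposure. Bundle counts mislead after cisplatin, which can leave bundles without cell bodies and so requires a myosin VIIa label. With gentamicin at this dose and duration, such remnants are rare, around one cell in fifty. Go ahead with the phalloidin images.
2. Code the files, so that knowing the treatment cannot influence borderline calls.
3. Mark a 220 μm stretch 20% of the way from each end of every explant. Equal lengths at matched positions make the counts comparable.
4. Count the outer hair cell bundles in each stretch, taking each as one cell. This is a reasonable approximation under these conditions.
5. Calculate 100 × mean treated count / mean untreated count for apex and base separately. Gentamicin can spare more apical tissue, so pooling could dilute both damage and protection.
6. Compare gentamicin alone with gentamicin plus the candidate, and show the spread among explants so that readers can judge the difference. Describe the result as survival at fixation, since the stain does not test function.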